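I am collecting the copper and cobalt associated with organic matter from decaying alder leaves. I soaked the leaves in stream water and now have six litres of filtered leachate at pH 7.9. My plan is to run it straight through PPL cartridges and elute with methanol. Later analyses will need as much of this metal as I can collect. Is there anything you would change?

Bring the leachate to pH 2 with trace-metal-grade HCl before loading. At pH 7.9, most organic ligands are charged and escape the cartridge, taking their metals along. Acid breaks some complexes, but retaining about four times more organic matter outweighs that loss. In fresh river water, expect roughly double the copper and quadruple the cobalt, although copper's gain disappears by mid-estuarine salinity. Leaf leachate may behave differently, so first compare blank-corrected yields from replicate portions at both pH values. Describe your product as metal extractable by PPL at pH 2.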